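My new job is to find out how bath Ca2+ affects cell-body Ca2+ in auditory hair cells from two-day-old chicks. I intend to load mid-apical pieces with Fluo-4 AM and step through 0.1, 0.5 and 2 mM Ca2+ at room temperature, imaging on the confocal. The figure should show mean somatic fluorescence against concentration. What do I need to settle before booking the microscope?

I should measure the lower half of each soma by default. At 0.5 mM Ca2+, it loses about half its fluorescence when tip links are broken before loading. The speckled zone beneath the cuticular plate apparently stays bright, but I have only example pictures and single-cell traces to go on. Trapped dye is the likeliest explanation. Averaging in an unresponsive zone would flatten my concentration curve.

I'll load at room temperature with 10 µM dye for 15 minutes and wash for at least 15. I'll set the gain so that somata remain unsaturated even in 2 mM Ca2+, then check on bundle-to-base profiles that my boxes miss the puncta.

Since nobody can promise me that the lower half beats the whole cell, I'll test both. At 0.5 mM Ca2+, I'll image loaded cells before and after 100 µM tubocurarine, alongside a sham, measuring upper, lower and whole soma.

If neither half dims relative to sham, I'll troubleshoot transduction and loading. Equal dimming permits whole-cell averages. Greater dimming below means I keep the lower boxes for the whole series.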